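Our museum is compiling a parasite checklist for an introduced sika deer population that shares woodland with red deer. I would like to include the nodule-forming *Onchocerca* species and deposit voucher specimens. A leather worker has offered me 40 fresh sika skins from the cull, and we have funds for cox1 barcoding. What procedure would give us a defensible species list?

The usual approach is to barcode every nodule on the skins, but that finds only the worms that come away with them. In red deer, *O. jakutensis* nodules do so, whereas *O. flexuosa* nodules tend to be left in the fascia covering the back muscles. The evidence is slim even there, and sika may differ, so check both surfaces yourself.

Visit the place where the cull is skinned, and number each skin together with its carcass. Include animals whether or not they look affected. Ahead of trimming, work along the fascia from the shoulder blades to the sacrum and down the thighs. Then examine the flesh side of the skin. Label every voucher with animal, surface and body region, and identify it using morphology alongside cox1. A table of species by surface will show whether skinning separates the worms in sika too.

If the leather worker's skins are all you can obtain, publish the confirmed species as a partial list. Record the carcasses as unexamined, and explain that a failure to find *O. flexuosa* leaves its status open.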